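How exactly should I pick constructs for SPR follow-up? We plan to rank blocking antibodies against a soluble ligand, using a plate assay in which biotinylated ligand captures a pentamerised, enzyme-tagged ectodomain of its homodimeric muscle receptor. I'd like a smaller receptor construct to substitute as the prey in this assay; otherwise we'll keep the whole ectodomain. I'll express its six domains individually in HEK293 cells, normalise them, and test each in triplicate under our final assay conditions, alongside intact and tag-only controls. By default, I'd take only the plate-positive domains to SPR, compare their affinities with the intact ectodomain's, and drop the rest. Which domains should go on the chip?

We want a smaller prey that works in this particular plate assay, so let's ask whether dropping the negatives could lose us one. Cutting out a domain changes more than its size. It may fold badly, lose a neighbour that supplies half the binding site, or lose the dimer interface, which pentamerisation won't necessarily recreate. A domain that really contacts the ligand could therefore read as negative. That would matter if we were mapping the binding site, but we are testing the actual candidate reagent under the final conditions. Even if SPR showed that it bound, we would still have a prey that gives no signal on our plate.

Could we lose a usable domain by accident? Normalisation deals with unequal expression, triplicates make a stray failed well unlikely to mislead us, and the intact control shows whether the assay worked. In the other direction, the tag-only control exposes binding through the enzyme or pentamerisation sequence.

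The positives need more thought. Five binding sites can make a weak, partial interaction look as good as the complete one, and a prey with only part of the interface could rank blockers differently. Our planned affinity comparison addresses this, since losing important contacts should weaken binding. However, the intact ectodomain may dimerise while an isolated domain does not, and flowing either as a pentamer would add further avidity. We can limit that by immobilising the receptor constructs at low, comparable site densities and flowing the ligand over them.

Dropping the negatives thus carries little risk of discarding a useful substitute. We put only the plate-positive domains on the chip, alongside the intact ectodomain, as planned. If none is positive, or none approaches the intact affinity, we keep the whole ectodomain.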